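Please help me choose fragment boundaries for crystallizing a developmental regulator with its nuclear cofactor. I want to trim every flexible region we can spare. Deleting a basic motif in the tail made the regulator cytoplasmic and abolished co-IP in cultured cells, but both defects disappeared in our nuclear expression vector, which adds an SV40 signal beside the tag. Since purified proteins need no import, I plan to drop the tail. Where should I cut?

The construct that makes the motif look expendable carries another short basic motif beside its tag. That SV40 signal might be doing the native motif's binding job, even from a remote position. Your trimmed fragment would have neither and might never form the complex. This kind of replacement has not been demonstrated directly, but check before committing to purification.

Return to the full-length regulator in a vector without an added signal. Match the tail motif to the classical monopartite core, and leave its first, second and fourth residues intact to preserve importin recognition. Build two variants at the third residue, one alanine and one subtler change. Establish by microscopy that they reach the nucleus, then blot their co-IPs next to wild type and the deletion.

If either is nuclear yet recovers little cofactor, keep the motif and its flanks, which may also contribute. If both behave normally, the basic residues might still bind, so retain a tailed fragment among your candidates. Either way, test the purified pair, because co-IP does not prove direct contact.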